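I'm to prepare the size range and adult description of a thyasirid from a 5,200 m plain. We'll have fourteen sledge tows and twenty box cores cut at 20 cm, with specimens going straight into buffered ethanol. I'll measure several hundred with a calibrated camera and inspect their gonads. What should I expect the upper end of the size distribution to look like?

The usual worry is acidic formalin eating thin shell margins, but ours will never touch formalin. More troubling is that every sample is shallow, and the cores are small too. Methods that can overlook the same thing will back each other up in saying it isn't there. Two different stains of a blood culture can both miss yeasts that later grow, possibly because the sampled drops held none.

So I may see a tidy cutoff in both gears whether or not larger animals exist, perhaps deeper down or widely scattered. If they do, I'd be describing a partly grown shell as the final form.

Neither numbers nor ripe gonads will make that cutoff the full-grown size. I'll ask for deeper core layers to be sieved separately, and look for sediment-laden trawl samples from the region. After linking sizes by prodissoconch, I'll plot proportions against length to see whether shape is still changing. Lacking deep, large-volume material, I'll list maximum and ripe lengths separately and state that larger, differently shaped adults remain possible.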